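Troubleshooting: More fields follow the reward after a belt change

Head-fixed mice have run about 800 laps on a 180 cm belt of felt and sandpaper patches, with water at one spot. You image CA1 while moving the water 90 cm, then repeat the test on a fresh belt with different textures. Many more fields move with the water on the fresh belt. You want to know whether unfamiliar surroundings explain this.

The usual first move is to add mice and repeat the comparison. That cannot settle it, because the fresh belt is always both novel and second. CA1 can become mostly goal-referenced in a second environment with the same task and stay that way once it is familiar.

Instead, train on the second belt with a fixed reward until it also has about 800 laps. Record 100 laps, move the water 90 cm, and record 100 more. For cells with reliable fields in both blocks, convert the peak change Δ to d = min(|Δ|, 180 − |Δ|). With a 15 cm tolerance, d ≤ 15 is space-referenced, d ≥ 75 is goal-referenced, and the rest are intermediate.

Compare each mouse with its original baseline. Recovery supports novelty, while persistence supports a history effect. Retest controls kept on the first belt, since time and repeated reward moves could also contribute.

Check for persistence on your own rig, because the evidence is thin and comes from tactile belts. Labs disagree for unknown reasons, and in virtual reality spatial coding can persist with only modest growth in goal referencing.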